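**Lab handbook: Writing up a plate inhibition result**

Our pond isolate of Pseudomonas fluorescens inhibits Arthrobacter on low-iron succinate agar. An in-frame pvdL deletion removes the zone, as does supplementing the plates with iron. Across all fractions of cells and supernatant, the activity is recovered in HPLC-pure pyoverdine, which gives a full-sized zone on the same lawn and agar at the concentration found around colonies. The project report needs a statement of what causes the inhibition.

The activity purifies with pyoverdine, and the pure compound reproduces the zone at the level the colonies make. Naming a siderophore is risky when the only evidence is a mutant and an iron effect, because both can also remove a separate antimicrobial that depends on the same pathway. Here the compound itself accounts for the inhibition, so write it up as usual.

1. Name pyoverdine as the inhibitor. No activity is left unexplained, so there is no reason to delay the report for more media or mutants.
2. Present the fraction assays, purity trace and tested concentration first, with the concentration around colonies beside them. These are the data that identify the compound.
3. Give the deletion and iron results as support, since they show that the living strain needs pvdL and low iron to inhibit.
4. State the indicator and agar, because sensitivity can change with either.
5. If you also want to claim iron sequestration as the mechanism, compare iron-free and iron-saturated pyoverdine. Loss of activity upon loading supports that explanation.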